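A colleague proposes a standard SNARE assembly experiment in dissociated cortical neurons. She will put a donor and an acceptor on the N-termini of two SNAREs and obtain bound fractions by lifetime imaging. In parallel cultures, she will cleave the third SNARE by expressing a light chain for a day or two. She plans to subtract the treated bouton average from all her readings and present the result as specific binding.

Add a donor-only culture and take the zero from its boutons. Her proposed blank contains real binding: in this preparation, cleavage lowers boutons from around a third bound to around a seventh. Shafts do lose their FRET, because exocytosis no longer supplies post-fusion complexes, but the boutons still stand out. Her subtraction would remove a signal comparable to the whole normal difference between bouton and shaft.

She should image untreated, treated and donor-only cells together, with acceptor expression matched in the first two. Treated shafts should reach the donor-only level, and if they do not, she needs to troubleshoot cleavage. Should her treated boutons reach it too, she has no detectable remainder. If they sit clearly above it, the excess is toxin-resistant FRET.

That name is as far as the data go. Pairs of uncleaved SNAREs are the likely source, but three-SNARE complexes that escape cleavage or retain a fragment would read identically. The signal also persists without release, so it cannot mark readiness.

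I would approve the plan with the donor-only baseline and the remainder reported separately.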